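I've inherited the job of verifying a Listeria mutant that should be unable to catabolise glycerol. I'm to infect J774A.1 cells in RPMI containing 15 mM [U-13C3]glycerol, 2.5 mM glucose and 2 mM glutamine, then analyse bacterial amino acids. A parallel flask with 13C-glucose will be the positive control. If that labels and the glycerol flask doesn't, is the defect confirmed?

I'd be inferring a missing activity from a missing signal, when the substrate must first cross a host that is otherwise fed. Such a host may not take it up, and a control using another substrate tests another entrance. Here, macrophages with glucose could make even wild-type Listeria look defective, while my glucose control worked beautifully. I'd approve the mutant whatever its real ability.

So no. In this system 2.5 mM glucose can suppress all glycerol labelling, host and bacterial, probably by impeding import, with no sign of ill health. I'll raise the cells on glucose, wash at infection, and give them glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine for only about six hours. With wild type alongside and both host fractions labelled, a true defect should lower bacterial enrichment more than tenfold.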